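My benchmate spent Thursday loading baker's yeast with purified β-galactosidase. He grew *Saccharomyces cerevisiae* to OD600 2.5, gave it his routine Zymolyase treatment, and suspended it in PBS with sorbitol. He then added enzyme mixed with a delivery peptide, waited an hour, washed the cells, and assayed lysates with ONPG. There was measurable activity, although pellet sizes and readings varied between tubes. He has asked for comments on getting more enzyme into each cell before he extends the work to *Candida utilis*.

He should drop the Zymolyase treatment. It seems reasonable that a 465 kDa tetramer would need the wall removed, yet with the peptide Xfect both species take up similar amounts whether intact or spheroplasted. How the enzyme crosses is unknown. Digestion does make cells easier to break during washing, which could explain his uneven pellets.

His effort belongs chiefly in the suspension buffer, and then in culture age. For *C. utilis*, young cells in salt-free MES should yield between two and three times the activity of the ordinary PBS procedure. I would revise the run as follows.

1. Grow the yeast in YPD to an OD600 below 1. Dilute and regrow any culture that overshoots.
2. Wash the undigested cells and adjust them to about 4 × 10⁷ per mL in 10 mM MES, pH 6.0, adding no salt.
3. Incubate 4–5 µg of enzyme per reaction with Xfect at room temperature for half an hour. Prepare a matching control without peptide.
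4. Expose the cells for an hour at 30°C and wash in PBS. Give any cells needed for growth 30 minutes in YPD at 30°C.
5. Treat the assay portion for five minutes at 37°C with 1% trypsin in PBS, because washing leaves enzyme on the surface. Wash again, record OD600, and lyse.
6. Add ONPG, calculate OD420/(minutes × assay volume in mL × OD600), and convert with a standard curve.
7. Dip a separate portion briefly in 50 mM citrate, pH 4.0, and return it straight to PBS. Image with a permeant fluorogenic substrate, titrated so that the brighter *C. utilis* does not saturate. The rim should dim while the interior stays lit, although this does not establish endosomal escape.

Support is limited to one reagent and one strain of each species, and a small wall effect remains possible. Since the conditions were tuned for *C. utilis*, he should try his own strains in MES and PBS at early and mid-log phase, checking free enzyme activity in both buffers too.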